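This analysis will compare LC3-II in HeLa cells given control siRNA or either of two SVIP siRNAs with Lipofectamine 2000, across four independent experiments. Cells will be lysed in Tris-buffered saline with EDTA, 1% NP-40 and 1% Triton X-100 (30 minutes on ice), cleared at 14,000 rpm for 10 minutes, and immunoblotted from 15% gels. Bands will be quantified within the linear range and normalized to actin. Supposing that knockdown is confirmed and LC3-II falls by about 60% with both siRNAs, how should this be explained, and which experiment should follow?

Let's draw LC3-II as a pool, filled by lipidation and drained by lysosomal degradation and recycling. Before interpreting its size, could we have lost it in the pellet? LC3-II attached to protein aggregates can resist mild detergents. But it is mainly anchored in membranes, which 1% NP-40 plus 1% Triton should dissolve well. Knockdown would have to move about 60% of the normally extractable pool into insoluble material, and nothing here suggests such massive aggregation. That is an unlikely explanation. Two siRNAs agreeing also makes an off-target effect unlikely, and the control shares the transfection stress.

So we accept a real fall. What we can't get from one steady-state measurement is whether the pool fills more slowly or drains faster.

We should report that SVIP depletion lowers steady-state LC3-II, with reduced LC3 lipidation and autophagosome formation as the working explanation, and follow with a flux experiment. We treat control and both knockdowns with vehicle or saturating bafilomycin A1, around 100 nM for 2 to 4 hours, and blot LC3-I, LC3-II and p62. If knockdown cells accumulate less LC3-II during the block, formation is reduced. If they accumulate as much or more from their lower starting level, faster turnover explains the fall.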